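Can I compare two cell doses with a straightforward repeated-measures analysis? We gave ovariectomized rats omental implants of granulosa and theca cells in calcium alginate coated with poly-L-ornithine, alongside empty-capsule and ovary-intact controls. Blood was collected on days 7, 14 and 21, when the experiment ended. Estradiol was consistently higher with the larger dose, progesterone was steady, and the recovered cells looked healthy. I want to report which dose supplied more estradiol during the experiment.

Yes, the ordinary analysis is appropriate. The complication with these implants arises when they stay in for well over a month. Estradiol can then begin to wane at roughly 40 to 60 days, possibly because the calcium gel mineralizes, even though progesterone and gonadotropins give no warning. Not every lab encounters this, so anyone running that long should check with weekly estradiol through day 90. Your experiment finished on day 21, well before that window, and your claim concerns only the period you sampled.

Fit a mixed model with group, day and their interaction as fixed effects and rat as a random effect. Inspect the residuals, and log-transform concentrations if their spread grows with the mean. Report the difference between doses with its confidence interval, using the empty-capsule animals to show background and the intact animals to show the physiological range.

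You have no reason to change the crosslinker or add groups for this question. State the conclusion as applying to the first three weeks after implantation.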